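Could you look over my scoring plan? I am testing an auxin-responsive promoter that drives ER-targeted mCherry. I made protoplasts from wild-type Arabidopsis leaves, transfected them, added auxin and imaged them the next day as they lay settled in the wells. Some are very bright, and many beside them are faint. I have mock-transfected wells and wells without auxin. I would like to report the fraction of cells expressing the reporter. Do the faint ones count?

The usual approach counts every cell above background, which can overcount in intact plant tissue. There, this construct can also yield free mCherry that crosses plasmodesmata, filling the nuclei and cytoplasm of neighbors while the source cells show ER signal. Your cells were already separate protoplasts when they received the DNA, so that route is absent. Go ahead as usual. Set a threshold from the mock-transfected wells, count all intact cells above it, including faint ones, and compare the positive fractions with and without auxin at identical settings.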